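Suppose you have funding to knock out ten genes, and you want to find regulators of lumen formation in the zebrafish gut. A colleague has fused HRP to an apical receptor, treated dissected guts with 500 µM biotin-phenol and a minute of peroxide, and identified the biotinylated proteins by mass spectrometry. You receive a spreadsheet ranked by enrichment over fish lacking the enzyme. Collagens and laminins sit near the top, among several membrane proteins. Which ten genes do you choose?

You cannot choose until you know where the biotin went. That ranking shows dependence on the enzyme, which a protein micrometres away can also have. Surplus radicals probably exhaust nearby targets and travel on to the basement membrane. You could spend your whole budget on the wrong side of the cell.

So ask for guts stained for both receptor and biotin, imaged through the entire wall. If the peaks are separated, lower the substrate through 50, 40, 20 and 10 µM, holding peroxide and timing steady. Notice how far down we go. Even a tenfold cut may leave the matrix labelled.

For each cell, divide apical biotin intensity by matrix intensity, subtracting background from both first. You want a high ratio, overlapping peaks and signal you can detect every time. Another compartment or preparation needs its own series.

Then repeat the proteomics and pick your genes. The support for this correction comes from limited imaging, without confirmation by mass spectrometry, so stain your favourite candidates to see whether they really sit beside the receptor.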